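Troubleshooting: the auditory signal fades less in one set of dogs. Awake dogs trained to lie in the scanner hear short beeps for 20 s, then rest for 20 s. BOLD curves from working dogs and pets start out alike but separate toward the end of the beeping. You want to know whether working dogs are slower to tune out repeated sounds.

Reporting slower habituation now could credit the dogs with a difference they lack. Undershoots from successive beeps add up, so shallower ones leave a higher plateau. Dividing by the first peak cannot correct this.

Relative to the settled 4 s before onset, measure percent change at 4–6 s, 12–20 s and, crucially, 26–30 s. Confirm that these windows suit dogs using the pooled curve. If the higher plateau accompanies a shallower post-block dip, compare plateaus again among dogs with matching dips. A surviving gap, with comparable first peaks, supports a habituation difference.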